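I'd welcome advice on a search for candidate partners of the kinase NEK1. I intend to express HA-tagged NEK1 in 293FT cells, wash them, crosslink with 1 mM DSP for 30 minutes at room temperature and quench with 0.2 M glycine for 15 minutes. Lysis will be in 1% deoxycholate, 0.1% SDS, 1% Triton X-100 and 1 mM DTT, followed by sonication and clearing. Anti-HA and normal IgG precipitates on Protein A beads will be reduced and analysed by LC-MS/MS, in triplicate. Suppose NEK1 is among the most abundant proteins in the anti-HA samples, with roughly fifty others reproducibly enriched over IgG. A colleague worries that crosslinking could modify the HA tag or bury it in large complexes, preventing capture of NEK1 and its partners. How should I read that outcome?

Read it as a successful capture of NEK1, with roughly fifty candidate partners to follow up. The outcome itself answers your colleague's concern.

For tag modification or burial to defeat the experiment, it would have to stop the antibody from recovering much of the bait. You would then see little NEK1 in the anti-HA samples. Finding it among the most abundant proteins, with a reproducible set of others enriched over IgG, shows that plenty of tag remained accessible.

The chemistry agrees. DSP reacts mainly with primary amines, meaning lysine side chains and protein N-termini, and the HA epitope, YPYDVPDYA, contains no lysine. Glycine quenches the remaining reagent before the antibody is added, and the strong detergents and sonication help to disperse large assemblies and expose the tag. Some NEK1 could still be hidden in particular complexes, but that would only leave some partners off the list. It would not create the enrichment you see, and a discovery screen does not need to be exhaustive.

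Rank the fifty by enrichment over IgG and consistency across the triplicates, and describe them as candidate NEK1-associated proteins, since co-precipitation includes both direct binders and other members of the same complexes. Then take the strongest into reciprocal co-immunoprecipitation, ideally with endogenous NEK1. There is no reason to change the tag or the crosslinking conditions on account of this worry.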